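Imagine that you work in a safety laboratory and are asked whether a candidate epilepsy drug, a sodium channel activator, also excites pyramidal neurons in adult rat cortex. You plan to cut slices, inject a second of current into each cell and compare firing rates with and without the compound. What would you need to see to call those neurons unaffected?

You would need more than unchanged rates. In juvenile mouse CA1, the activator Hm1a hardly alters step firing, yet it lowers threshold and makes synaptic input trigger spikes more often. Your compound might do likewise in rat cortex, so check.

In the same cells, interleave long steps, 10 ms pulses and synaptic shocks. Set the last two to fire the cell half the time, and freeze those settings before adding drug. Measure threshold with brief pulses too. Then run your main series with the simplest assay that distinguishes compound from vehicle.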